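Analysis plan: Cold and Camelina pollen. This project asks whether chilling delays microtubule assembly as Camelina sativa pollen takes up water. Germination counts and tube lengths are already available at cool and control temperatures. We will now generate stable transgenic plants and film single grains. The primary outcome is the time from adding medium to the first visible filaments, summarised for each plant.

We will first establish a marker that shows filaments inside grains, since assembly time cannot be measured without one. Our lead candidate is LAT52::mCherry-MBD, carrying the fluorophore at the N-terminus of the MAP4 microtubule-binding domain. In the related Arabidopsis, this labels grains and tubes, whereas EB1 fusions fail and tagged tubulins remain largely diffuse in grains, even with native promoters and matching mutant backgrounds. Such a labelling failure could be misread as delayed assembly.

Results differ among laboratories, and transfer to Camelina must be tested. Lines will therefore enter the analysis only if they meet these criteria:

- Fluorescence is moderate, and filaments appear in both grains and tubes.
- Arrays resemble wild-type anti-β-tubulin staining at each temperature, without extra bundling.
- Germination, elongation and seed set match wild type.
- Oryzalin removes the filaments, with 1.5 μM for about 15 minutes as the starting condition.

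Recording will begin on dry grains in a humid dish, before medium containing 0.5% agarose is added. Temperatures will be compared within each line, because the marker may subtly alter dynamics.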